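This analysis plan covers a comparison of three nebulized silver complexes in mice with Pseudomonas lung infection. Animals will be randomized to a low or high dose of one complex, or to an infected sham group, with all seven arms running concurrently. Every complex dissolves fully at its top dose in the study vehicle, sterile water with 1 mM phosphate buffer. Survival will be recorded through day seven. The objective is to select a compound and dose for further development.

**Design rationale.** A shared vehicle can distort a ranking when some candidates need DMSO and the soluble ones are put in it to match. Limited evidence suggests that DMSO can remove much of a silver complex's high-dose benefit, which a solvent-only sham would not reveal. Such panels need separate vehicles, separate shams and bridging arms that give a soluble compound in DMSO. Here, every dose dissolves in the same aqueous buffer and no animal receives DMSO. The standard comparison against one sham is appropriate, and no further arms are needed.

**Procedure.**

1. We will analyze all randomized animals in their assigned arms. Death or euthanasia at a predefined humane endpoint will count as an event, and animals alive on day seven will be censored then.
2. We will plot Kaplan–Meier curves and report each arm's day-seven survival with a 95% confidence interval.
3. We will calculate benefit as treated survival minus survival in the buffer sham, in percentage points. Each difference will carry a confidence interval suited to small groups.
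4. We will compare each treated arm with the sham by log-rank test, applying the Holm adjustment across the six comparisons.
5. Among treated animals, we will fit a Cox model containing compound, dose and their interaction, provided there are enough events and proportional hazards is plausible. Otherwise, we will rely on the day-seven differences. The model needs no vehicle term.
6. We will rank all three compounds directly at each dose, marking any ordering that the data leave uncertain.

**Decision.** The compound and dose with the largest well-supported benefit and acceptable tolerability will advance. If the leaders cannot be distinguished, both will be retained. Any fall in survival at a higher dose will prompt a check of that compound's toxicity and delivery.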